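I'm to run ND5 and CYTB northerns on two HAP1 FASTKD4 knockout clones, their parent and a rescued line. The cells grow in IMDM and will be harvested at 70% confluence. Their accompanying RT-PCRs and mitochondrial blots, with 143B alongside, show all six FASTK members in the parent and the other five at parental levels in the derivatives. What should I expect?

I'll be attributing an effect to one member of a family, which goes wrong if another was missing from the outset or shifted after editing. Some HAP1 stocks lack FASTKD2, so a supposed single knockout can be two proteins short. That varies by laboratory and has to be checked in the cells at hand.

For these cells, the accompanying data answer it. FASTKD2 is present, FASTKD4 was there to remove, and none of its relatives has moved. I can read these as ordinary single knockouts.

I expect impaired ND5-CYTB processing, with less mature ND5 relative to precursor, and the rescue should reverse it. I'll run the northerns as planned, quantify precursor and mature bands separately, and attribute a rescued defect to FASTKD4 loss.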